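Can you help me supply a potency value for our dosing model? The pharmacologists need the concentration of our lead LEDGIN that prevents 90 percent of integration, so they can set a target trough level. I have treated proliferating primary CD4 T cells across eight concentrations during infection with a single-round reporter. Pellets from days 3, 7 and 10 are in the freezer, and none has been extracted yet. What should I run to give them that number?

Most people would start with day 10, when little unintegrated DNA remains. However, expressing cells appear to be outgrown while silenced proviruses persist, so those pellets could inflate your IC90 and the target trough.

Run nested Alu-LTR qPCR on day 3 pellets, normalize to a single-copy gene, and fit the concentration leaving 10 percent of vehicle copies. Assay day 7 too, because this selection is inferred from few donors. If the ratio of day 7 to day 3 copies grows with concentration, keep late values out of the model.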